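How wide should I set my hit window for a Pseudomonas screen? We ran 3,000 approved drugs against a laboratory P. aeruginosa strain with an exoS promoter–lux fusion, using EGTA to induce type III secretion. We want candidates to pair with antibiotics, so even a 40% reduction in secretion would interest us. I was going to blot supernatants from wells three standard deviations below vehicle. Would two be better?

First find out whether a 40% reduction changes your light output at all. An export inhibitor affects that promoter through feedback. In Yersinia, the corresponding feedback seems to need about 70% inhibition, and weaker compounds can leave expression untouched. A wider window would then mostly add noise. That figure has little evidence behind it, and Pseudomonas has different regulators, so you need your own calibration.

Titrate known inhibitors, including a partial one, and plot luminescence against secreted ExoS on blots. If light falls reliably when secretion drops by 30–50%, keep your screen and choose the window from that plot.

If it stays flat, rescreen all 3,000 drugs by measuring effector in the supernatant, for example by ELISA. An effector–β-lactamase fusion is another option, provided you control for native β-lactamase. With signal S adjusted for cell density and a secretion-null control, inhibition is 1 − (S_drug − S_null)/(S_vehicle − S_null). Keep drugs that reproducibly exceed replicate noise even when lux is normal, exclude toxicity and assay interference, and confirm by blotting native proteins.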